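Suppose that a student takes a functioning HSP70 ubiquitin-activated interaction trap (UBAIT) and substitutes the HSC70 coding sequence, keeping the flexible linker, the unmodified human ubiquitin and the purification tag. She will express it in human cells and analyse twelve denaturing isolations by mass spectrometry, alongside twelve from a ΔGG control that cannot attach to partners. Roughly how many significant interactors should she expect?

The usual fear is that fleeting chaperone contacts will be lost in the washes, but this trap holds its partners covalently.

Less obviously, the design assumes that a biologically active attachment will behave alike on two related proteins. Such an attachment can still recruit the cell's own enzymes, and whether it does depends on the company its host protein keeps.

Unmodified ubiquitin can grow degradation chains from lysine 48, and HSC70 routinely works with the disposal machinery. The fusion and its captured partners are therefore probably sent to the proteasome. The size of the loss cannot be deduced from this argument and has to be known: she should expect essentially no hits, although the evidence is confined to one cell line. She might then wrongly blame the linker, or decide that HSC70 has few clients.

The construct should be rebuilt with K48R ubiquitin before any samples are collected. HSP70 is spared by wild-type ubiquitin, so its success offers no assurance for its paralog. She should put the substitution in the ΔGG control too, and in HSP70 if the lists will be compared, then verify that only the active fusions give conjugate ladders. With K48R and her planned replication, she can expect on the order of a thousand HSC70 partners, including HOP, HIP and HSP90.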